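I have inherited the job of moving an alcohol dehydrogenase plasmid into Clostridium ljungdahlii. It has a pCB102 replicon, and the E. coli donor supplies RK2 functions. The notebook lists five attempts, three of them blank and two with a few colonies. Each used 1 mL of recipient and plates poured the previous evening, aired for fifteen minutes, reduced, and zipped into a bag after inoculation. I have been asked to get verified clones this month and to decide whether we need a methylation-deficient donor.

Counts like these arise when a rare event gets few chances to happen. At around two transconjugants per million recipients under good conditions, a small culture leaves little margin, and a damp surface cuts it further. Fifteen minutes of airing hardly changes the agar, and the bag preserves whatever water remains. The cells probably never pack together properly.

My first job is therefore to put rich, nonselective plates at 37 °C, inverted and unsealed, for two days, then make them anaerobic. I will harvest forty times more recipient, 40 mL at OD600 0.25, and combine it with 40 mL of donor, washed and pelleted, in about 100 µL total. That gets spread and left to dry right down over 16 anaerobic hours at 37 °C, with no bag. Afterwards I will embed the cells in selective agarose and check clones by plasmid rescue and digestion.

The new donor can wait, since Dam and Dcm matter little in this species. I cannot predict my gain from drying, so I will run equal portions on fresh plates alongside.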